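Sluggish neutrophils in cattle blood might suggest a cow with poor immunity. But if the tube spent the day chilled, these white cells have had hours to begin self-destructing, which cold does not prevent. More generally, a treatment that halts much of a sample's activity may leave running the very process that changes the measurement.

Exercise

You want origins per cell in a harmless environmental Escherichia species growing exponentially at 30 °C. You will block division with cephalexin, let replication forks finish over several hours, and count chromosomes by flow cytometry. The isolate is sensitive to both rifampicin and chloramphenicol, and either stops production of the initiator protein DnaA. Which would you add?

Solution

Both options hold living cells for hours, so ask what each leaves working. Stopping DnaA production, like chilling blood, need not stop the event that matters. Origins that fire afterwards would inflate the count. Blood can simply be processed sooner, but forks need their time, so the choice of block is decisive.

Choose rifampicin. In E. coli, initiation can continue longer under chloramphenicol, probably helped by transcription, raising counts by around a quarter without blurring the peaks. Labs report mixed results, and your species needs its own check. Try rifampicin at 300 µg/ml with cephalexin at 36 µg/ml until the histogram is stable. Substitute chloramphenicol at 200 µg/ml in half of the culture, compare the means, and treat that half's count as an upper bound.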